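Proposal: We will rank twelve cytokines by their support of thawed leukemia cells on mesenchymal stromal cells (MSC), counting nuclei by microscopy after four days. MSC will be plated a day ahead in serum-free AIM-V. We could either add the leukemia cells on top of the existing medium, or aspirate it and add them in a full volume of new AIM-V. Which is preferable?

Review: Both routes bring a second population, in unused medium, onto a living layer that must stay flat for imaging. Such a layer can pull away and gather both populations into uncountable clumps, for reasons still unknown. Here, the MSC could clump with the leukemia cells, and the ranking would partly reflect which wells stayed countable.

Take the first route, but also change the suspending medium. Leukemia cells added in fresh serum-free medium can detach MSC, and conditioned medium appears to reduce this. Rinse spare MSC dishes at 70% confluence and give them AIM-V for three days. Centrifuge that medium, suspend the thawed cells in it immediately, and gently add half the volume already in each well. Since the evidence concerns drug responses, compare a few cytokines in both media, using wells with intact layers.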